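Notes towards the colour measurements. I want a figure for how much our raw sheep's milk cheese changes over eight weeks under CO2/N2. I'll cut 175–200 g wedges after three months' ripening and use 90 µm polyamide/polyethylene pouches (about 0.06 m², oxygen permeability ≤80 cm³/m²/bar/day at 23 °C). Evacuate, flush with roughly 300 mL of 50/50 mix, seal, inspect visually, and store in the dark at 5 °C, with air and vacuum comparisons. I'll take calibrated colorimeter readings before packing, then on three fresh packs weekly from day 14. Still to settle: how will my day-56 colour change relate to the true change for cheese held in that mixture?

The pouch is the first thing to examine, because it admits oxygen. At the stated limit, 80 × 0.06 × 0.21 gives about 1 mL per day at 23 °C. Cold storage should cut this to roughly a third, or about 20 mL over eight weeks, although humidity weakens the polyamide barrier. That could amount to several per cent of the headspace, but the live flora of a raw-milk cheese will consume some of it. To alter colour appreciably, the remainder would have to drive substantial oxidation or surface growth. Oxidative discoloration is slow in darkness at 5 °C, and sheep's milk cheese has very little carotenoid to bleach. Mould is more plausible, but it is restrained by CO2 and would show as visible patches.

The gas also does more than exclude air. Roughly several tens of millilitres of CO2 will dissolve in the wedge, and more will escape through the film, so the pack will slacken and its CO2 fraction may fall well below 50%. Ripened cheese is strongly buffered, however, so the resulting difference in pH, and hence in light scattering, should be small. Dissolution is in any case part of the treatment.

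Evacuation and film contact can draw fat or moisture to the surface and change its lightness. The evacuation here is brief and the gas cushions the wedge, so this mainly concerns the vacuum comparison. Water loss through the polyethylene should be negligible against 175–200 g of cheese.

The day-56 colour change should therefore be close to the true change under that mixture, probably a modest one driven mainly by continued ripening. Readings should be taken at a consistent temperature and time after opening. The result is best described as applying to cheese packed in 50/50 CO2/N2, with a headspace reading at opening to document the drift in composition.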